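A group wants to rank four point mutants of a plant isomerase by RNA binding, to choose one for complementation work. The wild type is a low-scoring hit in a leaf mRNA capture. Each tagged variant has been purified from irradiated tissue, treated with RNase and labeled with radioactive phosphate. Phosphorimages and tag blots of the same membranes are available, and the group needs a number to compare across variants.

Start with what produces each signal. Suppose the protein runs as several species, with N(i) molecules of species i on the membrane. Its unsaturated tag signal is T(i) = a × N(i). Its background-subtracted radioactivity is R(i) = k × N(i) × b(i) × c(i) × e(i), where b is the fraction bound to RNA, c is crosslinking efficiency, e is labeling efficiency, and a and k are detection constants.

Dividing removes the amount of protein:

S(i) = R(i)/T(i) = (k/a) × b(i) × c(i) × e(i).

Now let a minor species, forming a fraction f of recovered protein, carry all the label. Measuring at the expected mass gives zero. Dividing its label by total tag gives f × S(i), a twentyfold understatement if f is 0.05. A mutation that merely depletes this form would then look like one that damages its binding site.

The procedure follows from this.

1. Collect inputs and 1 M NaCl-washed pulldowns with and without UV, including untagged tissue and a known binder.

2. Match radioactivity to tag bands over whole lanes, using long exposures to find rare species. Require UV-dependent label and neither signal in untagged tissue. Unmatched label may be a partner's.

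3. Establish each form's origin, which the equations cannot supply. A UV-only form calls for RNase titration and may be an adduct or crosslinked partner. Presence without UV still allows cleavage after lysis, especially for fast species. Exclude that through lysate incubation, protease inhibitors and opposite-end tagging before claiming a subpopulation.

4. Compare S for the same species across variants, and separately report its share of the input, since purification can distort f.

5. If a variant increases mRNA capture, check that the species and its label increase together.

Because S contains c and e, the ranking is provisional, and a blank main band may still bind. The minor-form model has only one protein behind it, so verify the species by denaturing repurification and mass spectrometry.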